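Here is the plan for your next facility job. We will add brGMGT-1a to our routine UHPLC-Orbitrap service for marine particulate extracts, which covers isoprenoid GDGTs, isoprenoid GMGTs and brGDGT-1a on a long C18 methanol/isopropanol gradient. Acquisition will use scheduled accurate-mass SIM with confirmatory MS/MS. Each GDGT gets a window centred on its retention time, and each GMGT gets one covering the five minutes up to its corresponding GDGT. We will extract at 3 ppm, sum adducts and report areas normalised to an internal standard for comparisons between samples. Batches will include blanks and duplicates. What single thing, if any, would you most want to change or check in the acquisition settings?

Blanks, duplicates and internal-standard normalisation suit relative comparisons, and 3 ppm is reasonable on a calibrated Orbitrap already measuring these lipids. An unknown response factor largely cancels when you compare the same compound across similar samples. All of that, however, depends on brGMGT-1a eluting while its mass is being recorded.

Your window assumes that the bridge between the alkyl chains always shortens retention, and by less than five minutes. Your routine service presumably supports that for isoprenoid GMGTs, but brGMGT-1a has shorter, much less methylated chains and occurs as several isomers. Retention on C18 depends on shape as well as hydrophobicity. A bridge that makes an isoprenoid lipid more compact could hold a branched one in a conformation with more contact with the stationary phase, so that it elutes alongside or after brGDGT-1a. I do not know the order on your column, but even coelution would cut the peak in half.

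You might not notice the loss. brGDGT-1b has the same formula, with a protonated ion near m/z 1019.994, and could fall inside the window and supply a convincing peak. MS/MS should reject it, because it can lose an individual alkyl chain in a way the bridged compound cannot, but you would then report brGMGT-1a as undetected. Blanks would be clean, duplicates would agree, and reprocessing could never recover signal that was not acquired.

The main risk is therefore a false absence or truncated area caused by the inherited window. I would open the brGMGT-1a channel across the whole gradient for an extract known to contain it, locate its isomers by MS/MS, and schedule the service window around those measured times with a margin on both sides.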